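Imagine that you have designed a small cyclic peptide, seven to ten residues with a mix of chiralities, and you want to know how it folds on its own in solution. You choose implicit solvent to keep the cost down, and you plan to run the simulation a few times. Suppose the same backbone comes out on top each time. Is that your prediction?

Not yet. For these molecules, repeating a protocol gives closer agreement than changing it, and your repeats can be unanimously wrong. So run replica exchange and simulated tempering, each with Amber96 and with Amber14SB. Their wrong answers tend to differ, which lets you dilute them. Drop the first tenth and mix equal numbers of 300 K frames from all four. Align them, keep backbone principal components for eighty percent of the variance, and cluster with HDBSCAN. The biggest cluster is usually near-native, so make its centroid your prediction.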